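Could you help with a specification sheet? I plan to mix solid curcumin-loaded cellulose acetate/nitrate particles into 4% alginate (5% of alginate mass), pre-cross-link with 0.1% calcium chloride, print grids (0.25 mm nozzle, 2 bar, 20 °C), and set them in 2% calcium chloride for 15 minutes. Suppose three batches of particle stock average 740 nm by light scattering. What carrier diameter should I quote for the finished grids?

I need to work out whether anything between the stock and the finished grid changes the particles themselves. My first thought is the nozzle, where they might be deformed or broken. The wall shear stress is the pressure drop times the diameter, divided by four times the length. With 2 bar, a 0.25 mm bore and an assumed length of about 10 mm, I get roughly 1 kPa. Solid cellulose esters are glassy at 20 °C and need stresses of roughly tens of megapascals to yield, about ten thousand times more. Even the full driving pressure is only 0.2 MPa. The opening is also over 300 particle diameters wide, so individual particles won't be pinched or filtered out. I can dismiss extrusion damage.

Next I wonder about the calcium, which could screen surface charge and encourage clumping. But the particles make up only about 0.2% of the ink by mass, and viscous 4% alginate greatly slows their encounters. By the time the strong calcium bath reaches them, the gel is locking them in place. Poor initial mixing could leave some clusters, but these would not change the diameter of the individual carriers. The alginate may shrink as it sets, which brings the particles closer together without compressing them appreciably. They are also insoluble in water and swell little, and poorly soluble curcumin won't leach enough in 15 minutes to alter their size.

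I would therefore quote about 740 nm, worded as: "Nominal carrier diameter approximately 740 nm (mean hydrodynamic diameter by light scattering, measured on three batches of particle stock before incorporation)." I would add the measured batch spread and polydispersity, and expect the carriers in the finished grids to be intact and essentially that size.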